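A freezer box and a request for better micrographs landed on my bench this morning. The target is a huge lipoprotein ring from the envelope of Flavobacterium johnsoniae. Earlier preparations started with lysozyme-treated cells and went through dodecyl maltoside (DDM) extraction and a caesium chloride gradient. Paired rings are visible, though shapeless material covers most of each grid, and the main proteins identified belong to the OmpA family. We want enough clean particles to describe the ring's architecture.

I should extract with detergent first, digest the resuspended high-speed pellet with lysozyme and EDTA, and then pellet it again. In a whole cell, some peptidoglycan is probably shielded from the enzyme. Its remnants would keep OmpA-family proteins clustered in bodies that sediment and band with my rings, so finer fractionation is unlikely to rescue the old method.

For extraction, the washed cells get 45 minutes on ice in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% DDM, plus nuclease and protease inhibitors. A 25-minute spin at 10,000 × g and 4 °C removes debris. The supernatant then gets 40 minutes at about 140,000 × g and 12 °C.

That pellet holds the rings together with any wall remnants, now exposed. It goes into 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme for 15 minutes at 37 °C. I must repeat the high-speed spin afterwards, because that is what separates the rings from the detached proteins. If warmth damages the rings, a slower, cooler digest is my fallback.

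For the gradient, the second pellet goes into 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA, with CsCl added to 30% (w/v). It runs for 17 hours at about 215,000 × g in a small swinging-bucket rotor. Each fraction is then diluted in buffer with 500 mM NaCl and 0.5% DDM, pelleted and resuspended.

I will find the rings by gel and negative stain, verify the main bands by mass spectrometry, and use a deletion mutant as a control if possible. The case for late digestion is only qualitative, so I will process part of the same culture the old way.

Before describing architecture, I will see whether the pairs separate in 0.3% lauryldimethylamine oxide, which would suggest artificial stacking. Even a clean ring may have lost its inner-membrane partners.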